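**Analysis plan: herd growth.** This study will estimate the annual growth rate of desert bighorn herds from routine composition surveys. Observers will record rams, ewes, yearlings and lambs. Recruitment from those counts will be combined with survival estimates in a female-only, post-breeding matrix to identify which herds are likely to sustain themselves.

The conventional first choice is lambs per recorded ewe, applied to breeding females. However, these surveys frequently report almost no yearlings even in large samples. Most likely, both sexes are partly entered as ewes, in which case that choice understates recruitment.

We will therefore compare each yearling sex with half the preceding lamb count, adjusted for survival and coverage. Where deficits persist, R will equal lambs divided by ewes plus yearlings of every category. Adult females will receive R and yearling females 2R, each multiplied by 0.5 for female lambs. Doubling accounts for yearling males and reproduces the lamb count when the sexes contribute equally and modeled and surveyed yearling shares agree.

Photographs will be used to check that males enter the denominator. If entry is unequal, we will try one plus the denominator's yearling male:female ratio as the multiplier. Neither version has a demonstrated forecasting advantage, so projections will be tested against subsequent abundance estimates.

Herds with persistent deficits will be analyzed by pooling, and the rest will retain the conventional ratio.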